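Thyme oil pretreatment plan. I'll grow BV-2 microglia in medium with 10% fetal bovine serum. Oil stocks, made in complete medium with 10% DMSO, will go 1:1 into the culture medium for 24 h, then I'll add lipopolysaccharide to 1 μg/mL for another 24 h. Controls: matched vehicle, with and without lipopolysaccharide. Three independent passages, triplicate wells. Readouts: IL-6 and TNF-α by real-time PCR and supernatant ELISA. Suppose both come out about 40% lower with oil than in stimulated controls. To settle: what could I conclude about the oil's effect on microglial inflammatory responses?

Mixing a 10% DMSO stock 1:1 leaves 5% DMSO on the cells, roughly 0.7 M, for 48 hours. Usual practice is 0.1–0.5%. At 5%, BV-2 cells are likely to stop growing and many may die, and serum will not prevent that. DMSO also suppresses lipopolysaccharide-induced cytokine production in its own right.

Does the matched vehicle rescue the comparison? It does allow the 40% difference to be attributed to adding oil, but only in cells already under severe solvent stress. Thyme oil constituents disturb membranes, so an otherwise tolerable dose could kill more of these cells, and fewer cells would release less cytokine. Reference-normalised PCR is less sensitive to cell number, but injured cells can also mount a weaker transcriptional response. Agreement between the two readouts therefore cannot separate toxicity from an anti-inflammatory action, and three passages would simply reproduce the ambiguity.

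I could conclude only that the oil lowers IL-6 and TNF-α in the presence of 5% DMSO, which would not establish a specific effect on microglial inflammation.

Before running this, I will remake the stocks so that final DMSO is about 0.1% in every well, then choose oil doses that preserve cell counts and at least roughly 90% viability over 48 hours, including with lipopolysaccharide. A solvent-free stimulated control will check that the vehicle leaves the response intact. A 40% fall under those conditions would support an anti-inflammatory effect.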